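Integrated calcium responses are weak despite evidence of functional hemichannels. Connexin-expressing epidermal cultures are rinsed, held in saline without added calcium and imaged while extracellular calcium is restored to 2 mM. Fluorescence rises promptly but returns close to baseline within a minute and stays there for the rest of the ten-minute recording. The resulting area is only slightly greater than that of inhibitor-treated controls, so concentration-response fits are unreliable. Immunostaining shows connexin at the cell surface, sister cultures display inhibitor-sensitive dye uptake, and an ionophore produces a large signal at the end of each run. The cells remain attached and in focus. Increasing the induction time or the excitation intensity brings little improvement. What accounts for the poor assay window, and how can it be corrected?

Your starting calcium is probably too low. In keratinocytes, the brief influx spike can trigger a broad wave at two to three minutes that supplies most of the area. Excessive calcium deprivation can abolish this wave despite open hemichannels, perhaps by draining stores.

1. Equilibrate in 60 µM calcium for 15 minutes at room temperature, then restore 2 mM, since the wave needs more than about 0.5 mM. The threshold may differ in your cells, so compare your saline with 20, 60 and 100 µM, and choose whichever best separates blocked from unblocked responses.
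2. Meanwhile, reanalyze the existing recordings using baseline-subtracted area over the first 30 to 60 seconds, or the initial slope, since the remaining nine minutes contribute mostly noise and drift. In future, image at least once per second.
3. If separation remains poor, suspect store-operated entry in both groups. Shorten the low-calcium period to about five minutes and subtract the response of uninduced cells.

Failing that, fit concentration-response curves to dye uptake rates, since that assay already works.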